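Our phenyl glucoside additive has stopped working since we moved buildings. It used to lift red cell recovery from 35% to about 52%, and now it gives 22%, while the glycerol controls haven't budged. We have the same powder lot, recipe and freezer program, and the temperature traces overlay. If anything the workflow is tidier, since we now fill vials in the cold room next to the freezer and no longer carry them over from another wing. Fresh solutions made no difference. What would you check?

My best bet is that the walk from the other wing was an unrecorded incubation step. The cells used to spend several minutes with the additive near room temperature, and now they go from cold filling straight into the freezer. Without that time and warmth, an aryl glucoside can leave red cells worse off than glycerol alone. The reason is unsettled, but it may need to enter the cells or equilibrate with their membranes, and left outside it could add osmotic stress with little protection. Glycerol enters human red cells quickly even in the cold, so the controls would not notice. Try 10 minutes at room temperature before the cells go into the cold room.

The other good candidate is that the additive comes out of solution in the cold room, particularly from a concentrated stock. Leave some cell-free solution there for your usual time and look for haze or crystals. If you find any, keep it at room temperature until it is diluted into the cells. Cold glycerol solutions also mix poorly and could expose cells to damaging pockets of additive, so add gradually while mixing.

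To test this, split one blood sample and hold it with additive for 0, 5, 10 and 30 minutes, both at room temperature and in the cold room, in triplicate with matching glycerol controls. Stagger the starts, bring everything briefly to the same loading temperature and freeze together. Spin an unfrozen aliquot from each condition to check for hemolysis, but choose by post-thaw recovery, since too long a hold can reduce freezing survival without lysing cells beforehand.

If recovery rises with the warm hold, write the best hold into the protocol, with its temperature and its minimum and maximum times. If warm mixing alone restores it, solubility or mixing is more likely. Hemolysis before freezing points to damage during addition or exposure.

Include one set that reenacts the old routine, walk and carrier included, and ask whoever carried the vials whether they were on ice. Should that fail too, try unopened powder and water from another source, as fresh solutions would not cure a bottle damaged in the move or a changed water supply.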